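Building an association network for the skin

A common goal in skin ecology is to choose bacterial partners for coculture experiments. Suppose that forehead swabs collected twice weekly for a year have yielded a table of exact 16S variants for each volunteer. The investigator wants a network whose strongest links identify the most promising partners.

Establish the nodes first. Collapsing variants with constant ratios can erase the closest partnerships, while separating those with autocorrelated ratios can link an organism to itself when its strains fluctuate.

For each strongly correlated pair, classify both sequences and search whole genomes of the relevant taxa. Tight partners found exactly at separate loci in one genome become one node. Those matching distinct taxa, and each other's genomes poorly, keep their link, which may reflect interaction or shared habitat. Draw ambiguous cases both ways. Validation remains sparse, so sequence the isolates chosen for coculture.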